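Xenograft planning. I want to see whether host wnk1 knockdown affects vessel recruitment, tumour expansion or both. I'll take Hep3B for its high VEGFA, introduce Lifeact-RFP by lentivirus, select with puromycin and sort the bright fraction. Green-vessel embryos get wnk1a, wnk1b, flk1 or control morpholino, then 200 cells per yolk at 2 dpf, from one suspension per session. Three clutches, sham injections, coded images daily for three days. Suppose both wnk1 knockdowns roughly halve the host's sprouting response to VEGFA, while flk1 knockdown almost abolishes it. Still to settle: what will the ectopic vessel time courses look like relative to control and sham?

If these curves misled you despite clean controls, one place to look would be the cell preparation. Transduction, selection and sorting for bright Lifeact-RFP could yield cells that secrete a different amount of VEGFA, and neither shams nor control morphants would reveal that. However, every group in a session receives the same suspension, so any shift is shared. It would have to nearly eliminate sprouting, or drive it hard enough to mask a partial knockdown. Neither is likely in a sorted pool of Hep3B, and loss of induction would be obvious in your control grafts.

The other place is timing. Morpholinos injected into early embryos weaken over the following days, and you are imaging until 5 dpf. Recovery could narrow the late differences, but erasing them would require an early return of function followed by catch-up growth. Given the reductions you are assuming, some late sprouting is more plausible than a changed ranking.

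I would expect control grafts to show ectopic sprouts from the subintestinal vessels by about one day after injection, with increasing length and branching over days two and three. The wnk1a and wnk1b curves should rise more slowly and lie close together, at roughly half the control's excess over sham. The flk1 curve should stay nearly flat, at or just above sham, perhaps lifting slightly by the last day. Shams should show almost no ectopic growth. The absolute gaps should therefore be clearest on days two and three. That pattern would show reduced vessel recruitment, while expansion needs its own reading from the RFP images, since grafts this small can live largely by diffusion and need not shrink in proportion to their vessels.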